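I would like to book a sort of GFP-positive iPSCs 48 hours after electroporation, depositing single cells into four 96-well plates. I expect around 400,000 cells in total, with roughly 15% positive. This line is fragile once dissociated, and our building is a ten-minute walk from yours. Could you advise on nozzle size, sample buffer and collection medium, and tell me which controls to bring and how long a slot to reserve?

I would use a 100 µm nozzle at about 20 psi in single-cell mode and reserve 90 minutes, including setup. A 130 µm nozzle is gentler if this line has sorted poorly before. Your roughly 60,000 positives are ample for 384 wells, even after losses.

1. Pretreat with 10 µM Y-27632 for an hour, dissociate with Accutase just before leaving, and pass through a 35 to 40 µm strainer.
2. Resuspend in 300 to 400 µl of calcium- and magnesium-free PBS with 0.5% BSA, 10 to 25 mM HEPES and Y-27632. Add DAPI just before sorting.
3. Prepare plates with your usual matrix or laminin-521 and 100 µl per well of medium containing CloneR2 or CEPT. Y-27632 alone works, but usually yields fewer clones.
4. Bring mock-electroporated cells to set the GFP gate, split into unstained and DAPI-stained tubes. A small unstained GFP-positive aliquot covers compensation if needed.
5. The walk is fine. Carry cells cool and the sealed, pre-equilibrated plates in a separate warm, insulated box, then incubate promptly.

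Sort about 100 cells into one well per plate to help you focus and confirm survival. Leave the plates undisturbed for 48 hours, and expect perhaps 10 to 30% of wells to grow. Bring a coated 24-well plate for leftover positives, so you can reclone from the pool if needed.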